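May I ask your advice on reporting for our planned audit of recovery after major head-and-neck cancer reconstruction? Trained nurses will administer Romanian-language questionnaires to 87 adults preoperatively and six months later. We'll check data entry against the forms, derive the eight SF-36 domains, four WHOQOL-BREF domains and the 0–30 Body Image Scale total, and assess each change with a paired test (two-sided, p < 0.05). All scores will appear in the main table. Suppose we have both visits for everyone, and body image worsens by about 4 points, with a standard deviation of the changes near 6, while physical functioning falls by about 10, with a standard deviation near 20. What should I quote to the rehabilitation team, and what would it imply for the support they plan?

With 87 pairs, the standard errors are about 0.64 for body image and 2.1 for physical functioning, giving t values near 6.2 and 4.7. Testing thirteen scores makes me think about chance findings, but both p values are below 0.0001, comfortably past even a Bonferroni threshold of about 0.004.

I'd quote a 4-point worsening in body image (95% CI roughly 2.7–5.3) and a 10-point fall in physical functioning (roughly 6–14). Both are moderate average changes, with considerable variation between patients. The team should plan for physical rehabilitation and body-image support extending to at least six months, using individual scores to identify who needs most help.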